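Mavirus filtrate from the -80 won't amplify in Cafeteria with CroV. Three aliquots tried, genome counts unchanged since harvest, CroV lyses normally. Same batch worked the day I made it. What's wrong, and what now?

Most likely freezing killed it, as free mavirus can lose all infectivity when frozen. qPCR counts dead particles as readily as live ones, so unchanged counts don't show that the stock is viable. Three failures point to the whole batch.

The other possibility is that the infection conditions have changed. Too much CroV, or a host culture in poor shape, can give lysis with little virophage production. Also check that a large inoculum isn't masking modest growth, by diluting it and comparing time zero with the harvest. To separate stock from conditions, run a thawed aliquot beside any unfrozen or freshly made mavirus, using the same host and CroV, plus controls lacking each virus. If only the unfrozen material amplifies, storage is to blame. If neither does, go back to the host and CroV stocks and doses that worked.

For a replacement, try any old lysate in the fridge, induce a host line carrying integrated mavirus with CroV, or request a new stock from your source.

A rescue is a long shot, but cheap. Thaw an aliquot quickly and add it undiluted, at 1:10 and at 1:100 to exponentially growing Cafeteria, with CroV at an MOI of about 0.1 to 1. After lysis, filter at 0.22 µm and passage into fresh cells with fresh CroV two or three times, even if the first round looks negative. Copies rising above the expected carryover mean you have it back.

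Keep the next working stock at 4 °C in the dark, ideally using it within two weeks. For the archive, freeze cells carrying integrated mavirus. Filter twice at 0.22 µm to remove CroV, inoculate a host lacking inducible virophages and allow a week for integration. Clone from cultures with 0.1 to 0.3 copies per host genome and cryopreserve qPCR-positive lines. To recover it, induce with CroV at MOI 0.01 to 0.1, then amplify once in unmodified host, with mavirus at MOI 0.01 or lower and CroV at 0.1. Take one frozen vial through all of that before trusting the archive.

Whether 10% glycerol or 5 to 10% DMSO protects free particles is uncertain, so compare test aliquots with refrigerated stock by endpoint dilution first. Dilute out the cryoprotectant when infecting, as glycerol in particular will feed the bacteria.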